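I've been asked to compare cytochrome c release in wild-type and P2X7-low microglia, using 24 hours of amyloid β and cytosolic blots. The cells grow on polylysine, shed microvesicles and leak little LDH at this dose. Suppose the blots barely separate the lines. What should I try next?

I'd be judging inflow from what stays inside, and faster outflow can conceal it. Bacteria that leave macrophages alive similarly vanish from survival counts, because antibiotic kills them outside, while the host culture looks healthy. My wild-type cytosol could be losing protein just as quietly, making a real difference look absent.

Treated microglia appear to export cytochrome c in microvesicles, with loading dependent on P2X7, so I'll change the readout before the dose. I'll normalise mitochondrial cytochrome c to VDAC and compare percentage losses from each line's untreated control. Despite the low LDH, I'll also clear the medium at 800 × g, pellet vesicles at 10,000 × g for about 30 minutes, and blot them at known cell equivalents.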